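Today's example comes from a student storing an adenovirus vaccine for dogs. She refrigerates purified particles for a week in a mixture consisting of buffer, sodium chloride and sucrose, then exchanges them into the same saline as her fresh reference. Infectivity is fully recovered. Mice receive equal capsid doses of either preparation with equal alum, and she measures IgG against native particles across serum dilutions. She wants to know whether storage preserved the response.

Should we predict a shortfall before looking at her sera? We would if she had released the virus from poly(lysine)/poly(glutamate) coacervates. In that situation, charged chains accompany the virus into the syringe, and even unheated, infectious material is likely to raise less IgG with alum. The chains may mask epitopes or compete for the adjuvant, although neither explanation is established.

Now read her ingredients. She used buffer, salt and sugar, so there are no polypeptides to carry over. Her buffer exchange also puts both preparations in the same vehicle. We have no reason to import that prediction or to spend animals on polymer controls.

She should do the ordinary comparison. She finds each mouse's titer, takes its logarithm, and subtracts the fresh group's mean from the stored group's mean. She calculates a confidence interval for that difference and back-transforms everything to get a ratio of geometric mean titers. If the lower bound clears the margin she chose beforehand, she can report that a week of storage preserved the IgG response.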